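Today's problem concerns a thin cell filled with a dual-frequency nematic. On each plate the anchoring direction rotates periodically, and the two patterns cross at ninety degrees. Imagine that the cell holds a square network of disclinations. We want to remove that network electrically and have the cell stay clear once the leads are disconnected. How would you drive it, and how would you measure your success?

Sweep the frequency down through the crossover before you switch off. Most of you would have gone straight to a low frequency, since that stands the director upright. But when you remove that field, the grid can partly reappear. It is probably protected by an energy barrier, with some structure surviving while the bulk reorients.

So begin by locating the crossover at your working temperature. Pick a start above it and a finish below it, with room for drift and for heating by the drive. That heating is considerable in the mixture 1999A. In 1952H, the crossover lies at 1.74 kilohertz at twenty degrees Celsius.

Next, lower the frequency while keeping the amplitude fixed. For 1952H, that means five kilohertz to one kilohertz at eight volts rms. Hold below the crossover, and only then switch off. Give the switching tens of seconds.

Now let the cell relax and look at it with no field. Take the polarizers out for one view, because disclinations can be faint when they are crossed. You should find a stable texture, mostly free of lines, perhaps with some stragglers. With crossed polarizers you will also see dark, winding bands. Those are not disclinations.

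Why does this leave fewer defects? The director fluctuates strongly near crossover, which probably helps break the lines. But we have also added high-frequency drive, a gradual change and possibly extra time, so reproduce the entire path before you trim anything.

This works in those two mixtures for gaps of 3.3 to 5.4 micrometres and periods of 2.6 to 15 micrometres, with more tuning in the thicker cells. Much thicker cells, other angles and chiral mixtures need their own check.

If patches remain, make sure you really passed the crossover. Then try a slower sweep or more voltage, and inspect again with the field off.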